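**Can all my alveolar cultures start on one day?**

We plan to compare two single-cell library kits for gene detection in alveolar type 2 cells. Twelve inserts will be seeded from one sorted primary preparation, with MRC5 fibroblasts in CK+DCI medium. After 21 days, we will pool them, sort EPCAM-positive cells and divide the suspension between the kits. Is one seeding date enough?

**Best answer**

Fibroblast RNA swamping the libraries is the common fear, but your EPCAM sort deals with that.

A comparison run on one culture recipe does make me check who is being compared, because a recipe can favour the population that it suits. When iPSC-derived type 2 cells are benchmarked against primary ones, MRC5 coculture costs them SFTPC and creates a KRT17-positive transitional subset within a week. They need to be grown feeder-free, for about seven days against the primary cells' 21.

That bias takes two populations with different needs, and you have just one. Both kits receive the same suspension of primary cells, grown with the support they require.

So yes, seed all twelve together, at 5,000 primary cells and 50,000 fibroblasts each. Feed every other day, then pool, sort and split on day 21 as planned.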